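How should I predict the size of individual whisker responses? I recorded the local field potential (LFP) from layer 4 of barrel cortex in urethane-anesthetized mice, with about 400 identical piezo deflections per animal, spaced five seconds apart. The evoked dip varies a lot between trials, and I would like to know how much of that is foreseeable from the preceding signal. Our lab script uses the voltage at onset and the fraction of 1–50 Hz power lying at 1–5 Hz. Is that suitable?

Yes, keep those predictors. The 1–5 Hz band becomes a handicap in awake animals, where quiet and active states differ at frequencies up to about 20 Hz and the band should be fitted over a wide range. Your mice were under urethane. Anesthetized cortex, with its prominent slow fluctuations, is where the convention came from, and you have no reason to assume that a wider band would help.

Run the usual analysis on each recording.

1. Put 30% of the trials aside for the final test.
2. Cut out the first 25 ms of each response and subtract its onset voltage. Find two principal components from the training trials, so that each response is summarized by two weights.
3. Calculate the onset level as the mean voltage in the last 10 ms before the deflection minus the mean from 1000 to 200 ms before it. Check your filters, because zero-phase filtering can smear the response backward and flatter the prediction.
4. Take the spectrum of the two seconds before each deflection, and divide the 1–5 Hz power by the 1–50 Hz power.
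5. Split each component's training weights into quintiles. Train a support vector machine to classify the quintile from level and ratio, and use that quintile's mean as the predicted weight.
6. Rebuild the predicted test waveforms, and calculate variance explained as 1 − (summed squared prediction error / summed squared deviation from the mean response).
7. Resample trials to get a standard error. Then shuffle the pairing between predictors and responses, refit, and confirm that the predictive power disappears.

Your layer 4 channel is all that this analysis requires. When you write it up, give the variance explained along with the anesthetic and the 1–5 Hz band, so that readers know what it can be compared with.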